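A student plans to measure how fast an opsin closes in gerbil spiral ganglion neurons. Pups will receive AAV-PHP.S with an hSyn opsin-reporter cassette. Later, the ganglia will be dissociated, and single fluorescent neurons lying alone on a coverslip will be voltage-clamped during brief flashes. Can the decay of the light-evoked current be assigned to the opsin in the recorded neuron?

Start from the sources of the signal:

Light-evoked current = the neuron's own photocurrent + synaptic current from light-sensitive partners.

In an intact gerbil cochlea, the second term cannot be assumed to vanish. An AAV-PHP.S-hSyn vector labels inner hair cells too, most of them after neonatal injection, so a neuron-specific claim there requires counting total and labelled hair cells.

Here, dissociation leaves the neuron without synaptic partners. The second term is zero, and the evoked current equals its own photocurrent. Subtract the baseline and fit the decay as usual.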